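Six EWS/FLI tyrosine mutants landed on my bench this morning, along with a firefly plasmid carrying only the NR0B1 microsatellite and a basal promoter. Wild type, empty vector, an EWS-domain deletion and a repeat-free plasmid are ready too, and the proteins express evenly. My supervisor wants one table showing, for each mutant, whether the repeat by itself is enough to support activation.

An isolated repeat misleads when its silence is taken to mean that a mutant is inactive generally, since that mutant may still work on a native promoter. My table asks only whether the repeat suffices, which is exactly what this plasmid measures. I will run it as planned. I will divide each firefly/Renilla ratio by the empty-vector ratio to get F, report (F_mutant − 1)/(F_wild-type − 1), and judge negatives against the deletion replicates. After checking that induction drops without the repeat, I will head the column "Activation of the isolated repeat."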